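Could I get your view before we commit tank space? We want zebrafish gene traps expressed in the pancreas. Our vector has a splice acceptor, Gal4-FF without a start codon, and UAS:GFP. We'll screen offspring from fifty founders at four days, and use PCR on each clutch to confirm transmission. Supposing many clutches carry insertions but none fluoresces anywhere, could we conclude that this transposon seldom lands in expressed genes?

Poor germline transmission would be most people's first suspect, but your PCR would have excluded it.

My concern is that you would be counting events through a detector that has been deliberately turned down. A weakened component may work when plentiful, yet fail when there is little of it and it is tethered to another protein. Real events then look exactly like absent ones.

Your Gal4-FF exists only as a fusion, in amounts set by the trapped gene. Such vectors can produce no lines at all, probably because activation never reaches visible levels, although the evidence comes from a single backbone. Zero from fifty would put your detectable yield below about 0.06 lines per founder, with 95% confidence. It wouldn't tell you where the transposon lands, and you might abandon a perfectly good delivery system.

Switch to Gal4-VP16 now. Its reputation for toxicity comes from overexpression, and even bright fusion-trap lines show no overt phenotypes. If you still favour Gal4-FF, inject both versions side by side, at 25 pg of plasmid with and without 25 pg of transposase mRNA. Image at three days without changing the settings, and reject Gal4-FF if it is dimmer. Then raise the brightest 20–30% of the Gal4-VP16 embryos, budgeting about seven founders per line.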